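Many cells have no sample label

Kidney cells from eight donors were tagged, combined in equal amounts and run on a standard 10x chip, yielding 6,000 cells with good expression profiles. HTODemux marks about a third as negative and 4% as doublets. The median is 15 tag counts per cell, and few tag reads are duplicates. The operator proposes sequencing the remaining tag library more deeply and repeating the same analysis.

Go ahead and resequence. Extra reads can cause HTODemux to mislabel singlets as doublets once depth is already ample, typically as counts move from hundreds into thousands. At 15 counts per cell, this library is far below that range, and many cells simply have too few counts to classify. Low duplication shows that more tag molecules remain to be read.

Aim for around 100 counts per cell and rerun HTODemux as planned. Negatives should decline, with doublets staying near the 4% predicted for this loading and pool.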